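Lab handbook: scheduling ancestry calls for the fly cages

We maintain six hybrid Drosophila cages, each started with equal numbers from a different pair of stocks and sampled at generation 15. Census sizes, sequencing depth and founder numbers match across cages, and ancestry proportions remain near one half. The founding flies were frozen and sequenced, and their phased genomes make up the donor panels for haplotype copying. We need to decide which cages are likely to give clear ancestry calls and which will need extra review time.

These data arise as recombination cuts founder chromosomes into tracts, which the software traces by matching them to donors. When donors are merely relatives of missing sources, they may resemble both sources equally, and source Fst can then say little about accuracy. That calls for measuring panel contrast. Our donors are the founders themselves, so the ordinary ranking by divergence applies.

1. Estimate Weir–Cockerham Fst between each cage's two founder groups. Use the sample counts at each site, because missing calls make them vary.
2. Sum numerators and denominators across sites before dividing, so that noisy ratios at weakly informative sites do not distort the estimate.
3. Process cages from highest to lowest Fst. With age, proportions and donor quality matched, more divergent stocks should be easier to distinguish.
4. Reserve extra review time for the lowest values, because similar founder haplotypes leave more tracts ambiguous.
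5. Inspect the ancestry probabilities before filing the calls, since a high genome-wide Fst can conceal regions where the stocks are alike.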